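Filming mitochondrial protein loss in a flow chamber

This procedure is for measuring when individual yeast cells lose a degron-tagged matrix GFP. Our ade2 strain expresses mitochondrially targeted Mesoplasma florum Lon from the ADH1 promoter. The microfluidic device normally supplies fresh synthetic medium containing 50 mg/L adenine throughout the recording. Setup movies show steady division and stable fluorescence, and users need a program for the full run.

1. Record a baseline only briefly. Longer filming will not help, because ade2 cells show degradation only when adenine falls and growth slows, and perfusion continually replenishes it.
2. Switch to medium with 1% glucose and 0–2 mg/L adenine to start depletion.
3. Film for at least 4 hours. Loss takes 2–3 hours in shaken cultures, but chamber timing is unestablished, so check a shifted flask alongside.
4. Keep one chamber in high adenine as the uninduced reference, and shift protease-free and degron-free cells too, to distinguish degradation from other brightness changes.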